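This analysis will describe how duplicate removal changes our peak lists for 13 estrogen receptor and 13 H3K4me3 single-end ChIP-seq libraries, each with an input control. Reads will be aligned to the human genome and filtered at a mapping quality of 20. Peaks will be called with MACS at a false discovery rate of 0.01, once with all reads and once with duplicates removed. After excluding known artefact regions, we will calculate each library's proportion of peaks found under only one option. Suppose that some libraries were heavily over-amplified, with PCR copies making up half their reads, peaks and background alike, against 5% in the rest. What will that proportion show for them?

MACS judges enrichment against a local Poisson background, which treats every read as an independent observation. When half the reads are PCR copies, each original fragment appears twice on average, and some appear many more times. The expected background doubles, but its variance rises at least fourfold. Chance clusters and weak enrichments therefore look more significant than their underlying fragments justify. Even perfectly uniform copying does this, because ten reads against an expected two is stronger Poisson evidence than five against one. Input cannot cancel these fluctuations, since its copies arise independently.

One concern is that the resulting pattern belongs to MACS rather than to the libraries. A caller that modelled the extra variance could indeed show a smaller difference. To reverse the expectation here, however, MACS would have to absorb that variance, and its local background adjusts only the mean. The analysis also uses the same caller throughout and aims to describe these particular peak lists. Caller dependence thus limits how far the numbers generalise without undermining the comparison.

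Deduplication also removes independent fragments that share a start, which could change calls even in good libraries. Those losses concentrate in strong peaks, which generally remain well above threshold, so they affect peak height much more than list membership.

The over-amplified libraries should show a clearly higher proportion of peaks found under only one option, dominated by weak or spurious peaks called only with all reads. Libraries with 5% copies should give largely matching lists. The exact proportion depends on depth and the number of marginal sites, so it need not be near 50%, and the two targets should be compared separately, with robust H3K4me3 peaks probably changing less. The all-reads run must explicitly use --keep-dup all, since MACS otherwise filters duplicates itself.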